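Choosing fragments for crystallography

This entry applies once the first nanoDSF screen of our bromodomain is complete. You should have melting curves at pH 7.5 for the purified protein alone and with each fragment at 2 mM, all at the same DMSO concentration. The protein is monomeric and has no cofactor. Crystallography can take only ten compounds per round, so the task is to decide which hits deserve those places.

Make the shortlist from shifts measured after both protein and fragments have been treated with Chelex. Even a protein without a known metal site can carry stray metal through purification and melt higher as a result. Subtracting a common control does not fix this, because each compound may bring its own contamination. At 2 mM fragment, a 0.1 mol% impurity supplies 2 µM metal.

1. Reserve half of the protein and of each hit stock untreated, so that you can see what treatment changes.
2. Wash Chelex and equilibrate it in assay buffer until the pH is steady. Fresh resin is alkaline, and a pH change can itself move Tm.
3. Mix protein, buffer and aqueous fragment stocks separately with about 50 mg of resin per mL, gently, for an hour. Never skip the fragments, since they could contaminate the cleaned protein.
4. Remove the resin and transfer to metal-free plastic to limit fresh contamination. Recheck pH and concentrations, because material can stick to the beads.
5. Melt treated and untreated sets, with and without fragment, in triplicate. Match concentration, DMSO and ramp rate. Cover every pH you will report, as histidine binds metal better above about pH 6.5.
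6. Calculate Tm(untreated) − Tm(treated). A drop clearly beyond replicate scatter points to metal.
7. Confirm any drop. About 1 mM EDTA should give a similar Tm, retreatment should lower it no further, and about one equivalent of the suspected metal should raise it. Recovery argues against protein damage, and ICP-MS can identify the element.
8. Select hits using Tm(treated, with fragment) − Tm(treated, alone), and record the treatment. A surviving shift supports metal-independent binding.

How often this changes a shortlist is not established. If neither resin nor EDTA moves your values, exchangeable metal is unlikely to affect the choice.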